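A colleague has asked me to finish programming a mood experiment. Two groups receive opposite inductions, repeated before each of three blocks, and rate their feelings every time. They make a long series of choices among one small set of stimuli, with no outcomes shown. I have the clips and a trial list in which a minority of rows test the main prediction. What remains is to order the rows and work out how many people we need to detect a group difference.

My instinct is to shuffle the whole list, but that assumes each induction moves behavior equally. Ratings can respond every time while the effect on choices dwindles. I will therefore pack the main rows into the opening block, with only indispensable fillers, and preregister that block's group contrast. Leftover main rows will lead the second block, with items counterbalanced. Secondary rows go last and will probably show weakened mood effects.

The order also sets the sample size. If a fraction λ of the effect survives from block to block, an even shuffle preserves R = (1 + λ + λ²)/3. For λ of 0.7 or 0.45, I would keep about three quarters or just over half. Because recruitment grows roughly as 1/R², shuffling could require two or three times the participants.

Those figures are planning guesses with little evidence behind them. I will ask for a pilot and inspect the groups' choices by block and trial position. If the gap stays level, or my colleague wants its time course, I can distribute the rows after all.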